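Read hastily, a fungus that stays pale across the plate from a pigment-inducing bacterium seems to need direct contact. But I learn that the same fungus colours well when grown thinly. Dense growth possibly leaves each cell too little inducer. What I take from this is that a working response can be invisible when too many consumers share what it requires.

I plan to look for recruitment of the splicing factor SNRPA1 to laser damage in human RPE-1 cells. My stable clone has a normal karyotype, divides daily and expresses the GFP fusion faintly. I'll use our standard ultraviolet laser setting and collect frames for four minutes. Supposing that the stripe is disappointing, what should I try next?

My tagged protein is in short supply, as the inducer may be, and every transcript being spliced is a consumer. The track is just one more. A stronger laser might add binding sites without freeing enough protein to fill them, and a second weak result might persuade me that these cells cannot recruit it.

In U2OS cells, weakly expressed SNRPA1 hardly accumulates until transcription or splicing is inhibited, probably because most of it is busy. I can only suspect this in RPE-1, so I'll do my own version of thinning the fungus. I'll compare vehicle with an hour of 50 μM DRB against transcription and, separately, 100 nM spliceostatin A against splicing. I'll also raise expression two- to fourfold, keeping the laser constant. If availability is the obstacle, all three should reveal a stripe. Then I'll photobleach undamaged nuclei, where fluorescence should recover faster if the drugs really do release the protein.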